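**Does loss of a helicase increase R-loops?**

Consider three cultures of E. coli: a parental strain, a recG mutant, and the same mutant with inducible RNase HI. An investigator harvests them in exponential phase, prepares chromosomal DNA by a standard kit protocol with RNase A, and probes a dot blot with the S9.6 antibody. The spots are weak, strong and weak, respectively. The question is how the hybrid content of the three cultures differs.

A genetic control identifies a signal only if competing sources respond differently to it. Here they may not. Double-stranded RNA can persist through RNase A treatment, reacts with S9.6, and can build up in cells prone to R-loops. Extra RNase HI can lower it too. The three spots therefore establish only differences in antibody-reactive material.

Identification requires digestion after extraction. Two aliquots of roughly 300 ng are taken from each preparation. Both receive about 2 units of RNase III, which cleaves RNA duplexes, and one also receives RNase H. Following three hours at 37°C in RNase III buffer, they are extracted with phenol/chloroform, precipitated, and spotted equally on a single membrane. For each culture,

hybrid signal = intensity with RNase III − intensity with both enzymes.

The last term should approach zero; otherwise, digestion is extended. Rescue becomes meaningful once it appears in these corrected values.

How much RNA interferes in a given strain is not well established, but a mock digest shows it. The result remains semiquantitative, and a blank cannot exclude short-lived R-loops.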